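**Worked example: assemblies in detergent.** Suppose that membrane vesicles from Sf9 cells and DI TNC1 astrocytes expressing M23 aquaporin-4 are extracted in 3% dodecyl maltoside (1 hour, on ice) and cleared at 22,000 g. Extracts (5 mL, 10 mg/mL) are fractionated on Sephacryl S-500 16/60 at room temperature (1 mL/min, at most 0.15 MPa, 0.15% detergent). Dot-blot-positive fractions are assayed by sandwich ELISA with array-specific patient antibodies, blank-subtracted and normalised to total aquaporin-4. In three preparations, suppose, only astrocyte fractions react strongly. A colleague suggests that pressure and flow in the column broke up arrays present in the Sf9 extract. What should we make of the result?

Let's put numbers on the colleague's idea. The column's cross-section is about 2 cm², so 1 mL/min moves liquid between the beads at roughly 0.2 mm/s. Across gaps of around ten micrometres, that gives shear rates of roughly 100 per second and forces on a 100 nm array of around a femtonewton. Pulling protein contacts apart generally takes piconewtons, so we are about a thousandfold short. Likewise, 0.15 MPa is trivial beside the roughly 100 MPa typically needed to dissociate oligomers. The astrocyte material also travelled through the same column and still reacted.

Could the detergent matter instead? An hour in 3% dodecyl maltoside strips lipids, and arrays from insect membranes might tolerate that, or the subsequent dilution, less well. That limits what we can say about intact Sf9 membranes, but it would still be a real difference between the preparations. Normalising to total aquaporin-4 makes a simple difference in yield an unlikely explanation.

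We should take the result as it stands: under these conditions, astrocytes yield aquaporin-4 assemblies that array-specific antibodies recognise, and Sf9 cells yield few. Column pressure and flow are not a credible cause. Whether Sf9 arrays were scarce to begin with or lost during solubilisation is a separate question.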